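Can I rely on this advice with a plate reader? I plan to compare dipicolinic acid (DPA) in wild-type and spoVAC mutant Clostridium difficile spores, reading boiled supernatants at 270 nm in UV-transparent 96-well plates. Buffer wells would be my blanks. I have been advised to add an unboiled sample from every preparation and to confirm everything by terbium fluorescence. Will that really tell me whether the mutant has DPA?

Yes. Terbium fluorescence eliminates the false signal in these mutants and clearly separates them from wild type. Although spoVAC spores hold almost no DPA, their supernatants can absorb strongly at 270 nm without any boiling. The absorbing material is in the sample, so a plate reader sees it just as a cuvette instrument does, and buffer wells cannot remove it.

From each preparation, including wild type, take two aliquots of about 2 × 10^7 spores in 1 ml of buffer. Boil one for an hour while the other sits at 37°C. Pellet the spores, load equal volumes of supernatant, and subtract unboiled A270 from boiled A270. This removes the background they share. Keep the raw values, and never borrow a control from another preparation, since the background varies.

Then put 10 µl of each supernatant into 115 µl of 1 mM Tris and 150 mM NaCl, with and without 800 µM terbium chloride. Wait 15 minutes, excite at 270 nm and read at 545 nm. Base your conclusion on the terbium-dependent signal.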